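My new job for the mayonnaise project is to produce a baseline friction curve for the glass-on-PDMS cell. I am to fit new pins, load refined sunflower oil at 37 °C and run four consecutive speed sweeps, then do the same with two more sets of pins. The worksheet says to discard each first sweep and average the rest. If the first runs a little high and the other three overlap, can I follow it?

I would hesitate with a thickened emulsion, where friction can keep falling on one loading and dropping the first sweep can hide a difference between fat levels. But my sample is plain oil, a stable single-phase lubricant with no droplets or thickeners. A high first sweep on new pins, followed by overlapping curves, is ordinary running-in.

I will follow the worksheet, discarding sweep one and averaging the other three at each speed. Then I will average the three resulting curves for the baseline, counting each loading once.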